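If you tested antibodies, you'd assume that pre-incubating everything on ice was even-handed. But an antibody that blocks the human death protein BAK can then look inactive against mouse BAK, which it binds more slowly. Give it a warm start, and it blocks that too.

Or take indole, which can shield Pseudomonas from an antibiotic. Test a mutant at the dose that protects wild type, and protection may vanish, making the gene look essential. At another dose, it returns. Both times, a condition that suits one candidate has been made the test for another.

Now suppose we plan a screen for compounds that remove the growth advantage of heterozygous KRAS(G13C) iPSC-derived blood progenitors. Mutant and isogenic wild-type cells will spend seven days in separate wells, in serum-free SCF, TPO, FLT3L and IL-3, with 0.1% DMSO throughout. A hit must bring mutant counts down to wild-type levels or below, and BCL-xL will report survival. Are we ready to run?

That cocktail is our ice bucket, our single indole dose, although the mechanisms differ. It so happens that these mutants can outdo wild type in cycling and survival with SCF plus FLT3L, yet yield fewer cells when IL-3 is there. Even an inert compound could pass as a hit.

The picture across labs is mixed, so pilot your own cells first. Plate equal numbers in SCF plus FLT3L, with and without IL-3, and in the full mix, and measure viable counts, EdU and death. Don't let BCL-xL stand for survival, because it can be high in the remnant of a losing population. Lean cultures may prove too fragile for screening. If so, keep the rich medium, but redefine your hits by normalising each genotype to its own vehicle control.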